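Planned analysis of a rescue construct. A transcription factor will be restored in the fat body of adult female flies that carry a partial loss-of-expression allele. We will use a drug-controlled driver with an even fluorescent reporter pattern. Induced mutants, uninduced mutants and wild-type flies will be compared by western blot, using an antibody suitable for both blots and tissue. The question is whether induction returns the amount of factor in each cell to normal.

The deciding measurement will be an immunostain of the factor. A normal-looking band could combine overloaded cells with cells that remain deficient. In this tissue, activated AOP accumulates strongly in roughly one nucleus in four under a driver that expresses GFP evenly, and our construct could be patchy too.

First, we will fix several animals from each of the three groups, matched to the blot samples for age and feeding, and process them together. Nuclei will be picked in the DAPI channel before the factor is measured, so that poorly stained cells stay in the count.

Second, we will overlay the distributions. The responding fraction, f, will be the share of induced cells above a cutoff set from uninduced mutants. We will show how f changes as that cutoff moves.

Third, should the population rise as one, we will accept the induced-to-uninduced blot ratio, B, as a per-cell figure and compare it with the wild-type-to-uninduced ratio.

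Fourth, should only a subset rise, we will measure its whole-cell signal relative to uninduced cells, because a bright nucleus can reflect redistribution. We will also attempt the conversion R = [B − (1 − f)r]/f. Here R is the responders' fold level and r is that of the other cells, equal to 1 only if they are unaffected. The equation assumes similar cell sizes and starting levels.

Fifth, we will drop R unless the whole-cell measurements support it. Overlooking modest induction in dim cells biases R upward, and carrying unresponsive tissue into the lysate biases it downward.

We will declare normal levels restored only if the induced cells' distribution resembles that of wild type. A patchy result will be reported as partial restoration, with f, the distributions, and B identified as a tissue average.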